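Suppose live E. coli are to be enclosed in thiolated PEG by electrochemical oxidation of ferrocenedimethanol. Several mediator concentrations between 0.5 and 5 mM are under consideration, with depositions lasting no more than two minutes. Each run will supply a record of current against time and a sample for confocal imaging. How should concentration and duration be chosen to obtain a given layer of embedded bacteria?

Start with what the instrument records. Charge is Q = ∫I dt. After background subtraction, Q/F gives the moles of one-electron mediator oxidations, where F is Faraday's constant. Less mediator gives less current, so a longer run can restore Q.

For that to restore the product, each unit of charge would have to yield the same amount of cell-holding network. Yet oxidized mediator must first produce crosslinks, and those must form a gel that retains bacteria through a rinse. Q measures neither step.

In practice the yield is not constant. At 0.5–1 mM, Q rises while the cell-laden layer scarcely advances. Trapping is weak at 2 mM and strong at 5 mM, throughout OD600 1–6. This is known from observation, and the mechanism is undecided. Cells could be returning the mediator to its reduced form, or could be impeding crosslinking itself. There is therefore no established formula for trading concentration against time, and the choice has to be made by measurement.

1. A reference must work with cells present. Use 5 mM mediator and 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer, at +0.8 V on indium tin oxide.
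2. Capture also depends on how many cells lie near the electrode, which settling changes. Use one suspension density and one delay after loading.
3. The question is whether equal charge buys equal product. Run the lower concentration to the reference Q.
4. Cells mark only occupied gel. Have 0.1% of the PEG in each mixture carry a contrasting fluorophore.
5. Only retained material counts. Rinse, then compare thickness and trapped-cell signal in confocal stacks.

Duration becomes a useful control once mediator is sufficient. At 5 mM, a minute gives around 60 µm, with slowing growth that seldom exceeds 100 µm.

Accept a lower concentration when both measurements match the reference. When it is far behind, raise the concentration first and set the duration afterward.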